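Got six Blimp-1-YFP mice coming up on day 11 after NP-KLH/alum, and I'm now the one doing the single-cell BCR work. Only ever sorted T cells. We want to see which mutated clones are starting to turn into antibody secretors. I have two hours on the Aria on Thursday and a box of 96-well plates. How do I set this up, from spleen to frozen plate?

I'd index-sort YFP-positive germinal center (GC) cells, with YFP-negative GC cells and plasmablasts for comparison. Don't require GL7, which seems to fade as Blimp-1 rises.

- Beforehand, test plate alignment and prepare compensation controls, including YFP-only and reporter-negative cells.
- Mash spleens cold, lyse red cells and magnetically deplete IgD/CD3-positive cells. Avoid CD43 kits, which remove plasmablasts.
- Fc-block, then stain for 25 minutes on ice with viability dye, B220, IgD, CD38, Fas, GL7, CD138 and NP-APC. Leave FITC free for YFP.
- Gate live singlets, then B220-positive, IgD-low, Fas-positive cells. Collect GL7-positive cells (YFP-negative, dim and bright) and GL7-low or negative YFP-bright cells, even if CD138-positive. Gate B220-intermediate, CD138-positive plasmablasts (mostly unmutated this early) separately. Record NP binding without requiring it, since surface BCR falls.
- Using the 100 µm nozzle and single-cell mode, sort into PCR plates holding 5 µl TCL buffer with 1% mercaptoethanol (bead-purify before reverse transcription).
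- Seal, spin, freeze on dry ice and store at −80°C.

Aim for one plate per mouse, rarest population first, leaving a few wells empty. GL7-negative YFP-dim cells are probably mostly germline, so give them just a few wells to check that this holds for your reporter and antigen.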